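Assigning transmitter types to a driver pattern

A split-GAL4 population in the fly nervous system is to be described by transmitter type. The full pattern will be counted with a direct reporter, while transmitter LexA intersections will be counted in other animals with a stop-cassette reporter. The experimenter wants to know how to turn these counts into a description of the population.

What can go wrong: Dividing or subtracting treats the intersections as pieces of the counted parent. In the adult female abdominal ganglion, their combined count can be almost double a line's own. This is not established for males, other reporters or drivers generally, so check your material.

First check: Count the parent and all of Cha, Gad1 and VGlut, then compare the sum with the parent. One intersection can look reasonable alone, and being smaller does not place it inside the parent.

If a fraction is needed: Stain approximately six ganglia per genotype for reporter, nuclei and GABA, using the GABA antibody at 1:100. Match the imaging and count blind. Keep GABA-positive and GABA-negative tallies, since not every Gad1 intersection cell stains. If the summed intersections fit the recounted parent in both tallies, they may be nested. If they clearly exceed it, drop the word "subset".

What to report: Whatever the outcome, present each genotype separately with its spread and animal number. Omit remainders, and quote only the fraction of the parent's own reporter cells that stain for GABA.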